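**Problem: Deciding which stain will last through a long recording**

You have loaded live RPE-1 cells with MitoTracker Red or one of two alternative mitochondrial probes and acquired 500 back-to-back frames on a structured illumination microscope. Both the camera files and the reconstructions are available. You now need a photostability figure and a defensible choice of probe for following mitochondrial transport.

The usual approach is to outline each cell and plot its fading, but this also counts dye that has left the mitochondria. Photodamage can release dye into the endoplasmic reticulum (ER), where it remains fluorescent and survives background subtraction. A leaky probe can therefore come first. The essential remedy is to measure within mitochondria at every frame.

1. Confirm that illumination and starting brightness were matched. Loading concentrations may need to differ.
2. If reconstruction rescales intensities, measure on averaged raw frames.
3. Draw a fixed cell boundary and a neighbouring cell-free region.
4. Lightly smooth a duplicate stack and compute an Otsu threshold separately for each frame, treating all probes alike. Mitochondria move out of a static mask, and a constant threshold drops fading pixels and understates loss.
5. Review masks from the beginning, middle and end. If they omit dim mitochondria or include ER, stop the curve there or segment an independent mitochondrial marker.
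6. On unfiltered images, obtain means for the mask (M), entire cell (C), cytoplasm outside a slightly dilated mask (O) and background (B).
7. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, together with the corresponding curve for C. Rank probes by frames to 20% mitochondrial loss and by final retention, as differences may emerge late.
8. Plot (O − B)/(M − B). Suspect redistribution if this rises, if cells brighten early or if whole-cell retention exceeds mitochondrial retention. Confirm with line profiles in cells expressing an ER marker.
9. Score swelling from the full width at half maximum across reconstructed mitochondria, reporting frames until it reaches 125% of the original width.
10. Shift the thresholds modestly and check that the ranking persists, because the masking and ratio are working suggestions without formal validation.

The mitochondrial curve describes usable signal, combining bleaching, leakage and dilution by swelling. Test immobilized dye if you need bleaching alone, and expect timings to vary between cell lines and microscopes. Where a label stays in place and both curves agree, the cell outline is sufficient.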